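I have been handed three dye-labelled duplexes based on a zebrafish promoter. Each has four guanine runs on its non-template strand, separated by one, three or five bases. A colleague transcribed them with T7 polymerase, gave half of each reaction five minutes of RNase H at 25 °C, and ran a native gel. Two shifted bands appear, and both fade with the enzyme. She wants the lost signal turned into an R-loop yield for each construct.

I should take the yield from the undigested lane: R-loop % = 100 × (faster band + slower band) / total lane DNA signal.

These displaced strands can fold into G-quadruplexes (G4s). The slower band probably holds a DNA:RNA hybrid G4 and usually digests away. The faster probably holds a DNA G4, and that R-loop can partly survive mild RNase H. Subtraction would miss every survivor. Shorter loops resist more, so I would shortchange the one-base construct most.

Before summing the bands, I need to identify them. Replacing GTP with 1 mM ITP plus 4 mM GMP should abolish both, while 7-deaza-GTP plus GMP should abolish only the slower. For a G4-only marker, I will cool DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. Anything matching that marker or persisting with ITP stays uncounted pending further evidence.

Labs disagree about this resistance, so I will check our enzyme with time courses at 25 and 37 °C beside the marker. She will get each band's share, their sum and the transcription time.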